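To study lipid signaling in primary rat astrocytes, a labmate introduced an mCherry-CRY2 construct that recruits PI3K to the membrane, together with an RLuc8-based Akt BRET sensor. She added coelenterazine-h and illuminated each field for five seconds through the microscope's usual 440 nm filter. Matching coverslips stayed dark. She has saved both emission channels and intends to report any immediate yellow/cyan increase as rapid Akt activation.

This design cannot yet support that interpretation. The stimulus itself can reversibly reduce RLuc8/coelenterazine-h luminescence, lifting the ratio for as long as two minutes or so. If cyan alone dropped by 5%, the ratio would be multiplied by 1/0.95, an apparent gain of about 5%. Her dark coverslips would miss this entirely.

The main repair is to move off CRY2's absorption peak. She should use one 100 ms flash of narrowband 490 nm light, initially about 55 µW/cm². After choosing fields in red, she should find the weakest dose that dependably relocates mCherry to the membrane.

Those starting values derive from HeLa cells, so astrocytes need their own check. Cells with the Akt sensor and substrate, but no CRY2, should show no ratio change after the same flash. Viewing the channels individually helps, although falling cyan also accompanies genuine energy transfer.

For the saved recordings, she should expose that control to her original stimulus, time its return to baseline, and leave the corresponding frames out.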